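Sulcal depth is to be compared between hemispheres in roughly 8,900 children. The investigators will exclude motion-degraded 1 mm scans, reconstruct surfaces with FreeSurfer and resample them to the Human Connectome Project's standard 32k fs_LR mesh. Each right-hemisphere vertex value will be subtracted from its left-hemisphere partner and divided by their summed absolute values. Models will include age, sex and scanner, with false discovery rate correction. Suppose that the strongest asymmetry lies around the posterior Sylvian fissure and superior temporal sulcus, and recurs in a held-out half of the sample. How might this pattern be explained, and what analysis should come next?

The subtraction is meaningful only if paired vertices represent corresponding places, so the first thing to consider is whether mismatched locations could have created the pattern. That would be a real concern with independently built left and right templates. However, the fs_LR mesh was designed to put the hemispheres in geographic correspondence, with the same vertex number marking matching locations on each side. Some local error remains where folding differs, which limits how finely a peak can be placed, but it is unlikely to generate a broad regional pattern.

The location also makes anatomical sense. The left Sylvian fissure typically runs farther back and more horizontally, alongside a larger planum temporale, while the right turns upward earlier. The superior temporal sulcus is usually deeper on the right, particularly below Heschl's gyrus. These differences emerge around or before birth, so they should be well established in children. Excluding degraded scans and adjusting for scanner reduce the main technical influences, and recurrence in the held-out half makes chance very unlikely.

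With roughly 8,900 children, even tiny differences will survive false discovery rate correction, so the useful questions now concern magnitude and individual variation. The investigators should map effect sizes, confirm the direction in each cluster, and report the proportion of children who share it. They can then define regions in the discovery half and, in the held-out half, relate each child's asymmetry to age, sex, handedness and language scores, accounting for brain size and any relatedness. Those associations will probably be small, and would not show that folding causes language dominance.

The pattern is best explained as a real, population-level asymmetry of perisylvian folding, probably arising from unequal early growth of the two hemispheres. The next analysis should quantify it in each child and test what its variation is associated with.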